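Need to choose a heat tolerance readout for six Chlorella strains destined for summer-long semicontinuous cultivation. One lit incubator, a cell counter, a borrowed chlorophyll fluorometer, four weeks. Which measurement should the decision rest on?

Base the decision on sustained growth rate at your expected summer temperature, measured by cell counts over repeated dilutions. That is closest to the job the strains must do, and it catches those that manage a few hot days and then fade.

Spend the first week measuring baseline growth at about 25 °C, with three flasks per strain. Then run two weeks at a realistic hot culture temperature, perhaps 35 to 38 °C by day, with cooler nights if the incubator allows. Dilute to the same low density every two or three days so that light and carbon don't become limiting. Calculate each cycle's rate as the natural log of the fold increase divided by days, and rank on the last three cycles. Use week four to give the best strains a few afternoons at your worst expected peak and check recovery.

Use the fluorometer for supporting evidence, reading Fv/Fm at the same time of day after 15 to 20 minutes in darkness. It would be the better first screen for dozens of strains, but photosystem II can look healthy in cells that have stopped dividing.

Rotate flask positions, replace evaporated water and log the temperature in a dummy flask. Heat can make Chlorella swell, so record cell size or compare final dry weights before choosing between close contenders.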